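Is the job already done before you add the reagent meant to do it? Frozen shrimp digestive gland releases its nuclei simply by thawing in buffer. The usual detergent can then ruin them, probably by attacking their exposed surfaces. Wherever a process already has enough help, more can lower the yield. We ask users to bring that thought to requests like this one.

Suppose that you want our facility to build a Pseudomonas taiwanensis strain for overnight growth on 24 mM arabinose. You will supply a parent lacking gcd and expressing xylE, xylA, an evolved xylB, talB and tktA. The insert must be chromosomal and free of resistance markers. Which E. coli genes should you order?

Like the thaw, your parent may already accomplish the first step, admitting arabinose through XylE or a native carrier. A dedicated transporter would then be the detergent, and ordering it could cost you days of lag.

In this background, araE can impair growth even as one copy with its native promoter, probably because expression is excessive. Order araC and araBAD alone, with their divergent promoter region, which can support good growth.

Laboratories do not all agree, so request an araE variant for comparison. Track independent clones on arabinose and glucose for up to a week. If takeoff is late and uneven, send us isolates for cassette sequencing before ordering stronger expression.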